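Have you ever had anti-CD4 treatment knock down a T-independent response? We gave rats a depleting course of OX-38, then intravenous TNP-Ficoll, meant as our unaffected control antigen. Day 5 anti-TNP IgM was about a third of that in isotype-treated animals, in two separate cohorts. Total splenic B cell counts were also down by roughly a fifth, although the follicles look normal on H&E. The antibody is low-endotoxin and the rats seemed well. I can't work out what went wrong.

Probably nothing went wrong technically, since the effect repeated. My best bet is that OX-38 has depleted marginal zone B cells, on which the response to intravenous TNP-Ficoll depends heavily. In rats, unlike mice, most of these cells carry CD4, many at about T cell levels, so the antibody can bind them directly while sparing follicular B cells. They are also abundant, so their loss could explain a 20% fall in B cells with normal follicles. Binding doesn't guarantee depletion, but it is easy to test.

I'd work through the possibilities in this order:

- Look for marginal zone loss in the tissue you already have. Compare its width on your H&E slides, then stain frozen sections for IgM, IgD, CD169 (ED3) and CD163 (ED2). Many rat macrophages also express CD4, and damage to them could impair antigen capture or B cell retention. By flow, count CD45RA-positive, IgM-high, IgD-low, HIS57-bright cells per spleen. Selective loss with preserved follicular numbers would support the idea.
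- T cell help may be contributing. Responses to Ficoll don't require cognate help, but T cell cytokines can boost them. This becomes the favourite if the marginal zone and antigen capture are intact, and restoring the response with purified CD4 T cells after the antibody has cleared would support it. Exclude CD45RA-positive cells from that transfer, since CD4 selection alone could bring marginal zone B cells along.
- Clearing so many coated cells may temporarily disrupt antigen handling, which an isotype control wouldn't reproduce. Suspect this if you immunized within days of dosing, and try waiting one to two weeks, confirming that T cells remain depleted.

Next time, take three or four rats per group on the intended immunization day, inject fluorescent TNP-Ficoll and collect spleens 30 to 60 minutes later for flow and sections. That shows both whether the cells are present and whether antigen reaches them. For a decisive test, give OX-38 or isotype to athymic nude rats, where suppression would point to a target other than conventional T cells.

Until then, don't treat TNP-Ficoll as an unaffected control, or attribute your main antigen's result solely to lost T cell help. Depleting with anti-TCRαβ (R73) offers a comparison that avoids targeting marginal zone B cells and macrophages, although it also affects CD8 T cells.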